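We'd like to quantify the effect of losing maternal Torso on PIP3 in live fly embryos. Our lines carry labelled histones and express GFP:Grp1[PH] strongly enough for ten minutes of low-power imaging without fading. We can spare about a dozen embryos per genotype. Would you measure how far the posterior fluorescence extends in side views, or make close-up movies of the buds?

Bleaching would normally count against movies, but your ten minutes cover the period you need.

My concern is with equating the size of a labelled area with the amount of target. Deprive a highly expressed probe of its partner and it may attach to others, which needn't share the same boundaries.

Without Torso, your sensor's polar signal persists and actually appears to enlarge. Whether other phosphoinositides are responsible is unsettled. Measuring its extent could lead you to report that Torso restricts PIP3 production.

Make the movies, and measure the ratio of membrane to cytoplasm bud by bud. Attach the posterior tip to the coverslip and acquire a 20 µm stack at 60× every 30 seconds. Use the histones to set cycle 10 metaphase as time zero, and plot one average per embryo from −300 seconds onward. Don't be discouraged by overlap at −150 seconds, because the drop, on the small amount of evidence available, shows at zero. Name that as your test point before you begin.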